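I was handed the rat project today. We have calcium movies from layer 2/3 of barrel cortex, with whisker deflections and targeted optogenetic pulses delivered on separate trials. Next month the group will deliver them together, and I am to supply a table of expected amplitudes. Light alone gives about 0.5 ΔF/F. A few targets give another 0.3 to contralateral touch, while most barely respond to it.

I need two rows, because a blanket allowance for inhibition would shortchange the touch-driven cells. In mice, those reach roughly light plus touch, so I'll enter the full 0.8. Untuned and ipsilateral-preferring cells bear the loss, about 0.1 ΔF/F, which puts my silent targets near 0.4. I'll assign the classes on separate trials. I can't assume that rats match mice, so I'll request a pilot interleaving light, touch, both and blanks, then calculate light plus touch minus combined for each class and update the table.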